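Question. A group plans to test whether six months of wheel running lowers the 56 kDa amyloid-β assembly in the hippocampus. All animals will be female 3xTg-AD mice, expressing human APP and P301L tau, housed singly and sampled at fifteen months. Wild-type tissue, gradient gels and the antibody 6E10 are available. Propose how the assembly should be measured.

Model answer. Sex differences in pathology would be the usual objection, but every animal is female.

The weak point is that the target is defined by its size within a complex extract. Anything else that is detected at that size joins the total unnoticed. Analysts meet this with a minor form of the algal toxin microcystin, whose isomers share its mass and retention time and raise the reading while passing routine identity checks.

Here the second transgene could supply the hidden contributor. Oligomer would be overestimated, and an effect of running on tau could be reported as amyloid clearance.

Lysate from mice with mutant human tau alone can produce a 6E10 band near 55 kDa, possibly through cross-reaction, although this is known from only one line. The blot should therefore carry a tau-only lysate matched for age, region and extraction, beside wild-type, APP-only and synthetic amyloid-β. A parallel tau blot must show that this control contains at least as much human tau as the samples. If it gives the band, exclude that band from the exercise comparison, without subtraction, and test its identity by tau depletion and with antibodies specific for the ends of amyloid-β40 or 42.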